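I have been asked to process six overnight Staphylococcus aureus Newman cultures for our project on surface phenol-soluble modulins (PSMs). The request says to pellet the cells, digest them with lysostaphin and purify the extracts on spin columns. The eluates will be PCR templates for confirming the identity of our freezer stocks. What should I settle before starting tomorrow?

Seeing lysostaphin on a PSM project makes me stop for a moment. With overnight Newman cells, digestion followed by 2% CHAPS gives a cleared extract containing less PSM than a wash of unbroken cells. The peptides might stick to released material or be cut by proteases, though neither has been shown to be the cause. If I had to supply a surface PSM figure, I would leave the cells whole and wash them with 6 M guanidine hydrochloride or 2% CHAPS.

But these eluates are going into PCR, so the thing I need to recover is genomic DNA. Every PSM molecule could be adsorbed or degraded without changing the answer. The chromosome is inside a tough wall, and lysostaphin is the right enzyme to open it. A surface wash would leave my template in the pellet.

That leaves only ordinary preparation. I need enough enzyme and columns, a known Newman template and a no-template control. I will digest all six pellets and purify the DNA as requested.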